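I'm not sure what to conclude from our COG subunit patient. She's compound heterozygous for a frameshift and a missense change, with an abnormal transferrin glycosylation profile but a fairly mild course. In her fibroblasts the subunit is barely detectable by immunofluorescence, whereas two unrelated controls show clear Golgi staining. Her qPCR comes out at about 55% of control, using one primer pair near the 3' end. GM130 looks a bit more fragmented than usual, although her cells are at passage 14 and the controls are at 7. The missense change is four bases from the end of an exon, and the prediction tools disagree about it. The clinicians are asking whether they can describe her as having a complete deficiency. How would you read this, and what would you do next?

I would not call it a complete deficiency yet. The results suggest much less subunit at the Golgi, probably with some residual function, which would fit her mild course. Immunofluorescence can overstate the loss, because a protein that is easy to see when concentrated at the Golgi can fade into background when dispersed. The missense change could also affect antibody binding. For now, the clinicians could say "biallelic variants with abnormal transferrin glycosylation and markedly reduced subunit staining in fibroblasts, with protein level and residual function undetermined."

The 55% mRNA level is about what you would expect if the frameshift transcript undergoes nonsense-mediated decay and the missense allele is expressed. My best bet is therefore a missense protein that assembles poorly into the complex. It may be degraded, or be present but fail to concentrate at the Golgi, and staining cannot tell these apart. The main alternative is leaky missplicing, which is plausible so near the exon end and which a single 3' amplicon could miss.

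I would first do RT-PCR with primers a couple of exons either side of the missense change, with and without cycloheximide at 100 µg/ml for four to six hours to reveal transcripts that are normally degraded. Sequence the products, and cover the frameshift too. Correctly spliced RNA carrying mostly the missense allele points to a protein defect, whereas skipping or cryptic site use shows a splicing contribution. Long-read amplicon sequencing or a minigene can settle an ambiguous result.

Alongside that, run a western blot, ideally with an antibody whose epitope avoids the substitution and lies upstream of the frameshift. Include control lysate at 50, 25, 10 and 5% so that you can state a detection limit, and probe for partner subunits in the same lobe, which often fall together. A full-length band near half of control, as expected from one expressed allele, would suggest mislocalisation, which you can check by comparing membrane and cytosol fractions. A much weaker band with normal splicing favours instability. Even a blank lane only means below the detection limit.

I would set the GM130 result aside until you have matched passages and scored blind, because ageing fibroblasts can fragment their Golgi. For function, look for delayed Golgi collapse with brefeldin A and rescue with wild-type cDNA. Partial rescue by the missense version at near-normal expression would support a hypomorphic allele.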